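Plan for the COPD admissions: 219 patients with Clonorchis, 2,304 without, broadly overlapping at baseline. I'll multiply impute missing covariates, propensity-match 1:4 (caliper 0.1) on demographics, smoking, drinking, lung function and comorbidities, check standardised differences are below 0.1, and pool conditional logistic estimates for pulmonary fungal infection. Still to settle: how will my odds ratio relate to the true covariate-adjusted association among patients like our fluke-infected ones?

I picture one fluke-infected patient going through this analysis. She is admitted, has her covariates recorded or imputed, and is matched with up to four similar uninfected patients. With about ten controls available per infected patient and broad overlap, she is very likely to stay in, so the matched group should still represent your infected patients.

Does discarding the other controls distort her comparison? Four controls give roughly 80% of the precision of unlimited controls, so the cost is mainly a slightly wider interval. Residual imbalance below 0.1 would need to involve several strong predictors, all acting in one direction, to shift the estimate much.

I also wonder about conditioning on matched sets rather than on every covariate. Odds ratios can differ between these approaches without any confounding, but the gap is usually modest unless the outcome is common and strongly predicted.

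I therefore expect your odds ratio to approximate the true covariate-adjusted association in patients like your infected ones, within sampling error and perhaps slightly nearer one. Other sensible adjustment methods should broadly agree. Include exposure and outcome in the imputation, match within each imputed dataset, and pool the log odds ratios. The result remains an association adjusted for measured covariates.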